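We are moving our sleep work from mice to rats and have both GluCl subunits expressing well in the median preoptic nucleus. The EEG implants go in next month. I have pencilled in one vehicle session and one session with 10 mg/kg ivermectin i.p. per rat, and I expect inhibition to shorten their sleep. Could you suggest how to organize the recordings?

Find your dose first. In mice, 10 mg/kg alone can raise wakefulness and lower NREM and REM sleep, exactly as you predict for inhibition. Limited evidence favors 5 mg/kg there, with 2.5 mg/kg ineffective, but rats need their own validation. Prepare β-only rats, record a baseline day, and follow each candidate dose for at least 48 hours. Keep a dose only if it spares their sleep and demonstrably silences cells carrying both subunits. Then give both groups vehicle followed by ivermectin, and attribute to silencing only the difference between their responses.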